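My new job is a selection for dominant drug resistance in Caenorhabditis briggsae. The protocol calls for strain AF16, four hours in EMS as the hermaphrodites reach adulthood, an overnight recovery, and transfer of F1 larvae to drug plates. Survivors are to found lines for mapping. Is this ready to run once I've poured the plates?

What bothers me is how little cell division separates the exposure from the individuals I select. A chemically altered base becomes a mutation only when it is miscopied, which may take several rounds. When those rounds happen in the offspring, it can end up a patchwork, showing a trait that its gametes don't carry.

Here I'd be exposing sperm and developing oocytes, so a survivor might have resistant tissues and still produce only sensitive progeny. I'd overcount my hits and have little to map. In C. elegans, dominant F1 candidates from treated adults mostly fail to breed true, probably for this reason, whereas those from young larvae nearly always transmit. For briggsae that is only a suspicion, but it justifies a pilot.

So it isn't ready. I'll borrow the elegans remedy of treating at about L2, synchronising by bleaching and timing the first molt myself. One batch gets EMS at L2 and an equal batch as adults. I'll split each among many plates, test every survivor's F2 on drug, and adopt the stage that gives more independent heritable lines per treated parent.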